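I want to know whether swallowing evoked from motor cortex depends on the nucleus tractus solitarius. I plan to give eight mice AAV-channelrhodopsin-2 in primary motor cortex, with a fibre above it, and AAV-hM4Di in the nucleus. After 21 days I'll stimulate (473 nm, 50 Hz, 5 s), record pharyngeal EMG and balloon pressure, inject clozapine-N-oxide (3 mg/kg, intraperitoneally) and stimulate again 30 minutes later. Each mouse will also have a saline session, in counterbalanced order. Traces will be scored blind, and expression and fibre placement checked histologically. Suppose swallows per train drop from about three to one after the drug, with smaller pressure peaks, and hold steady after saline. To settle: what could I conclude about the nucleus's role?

Let's imagine we credited the nucleus and were wrong, despite steady saline sessions and tidy histology. Counterbalanced saline covers injection, fatigue and drift over 30 minutes. What it can't see is the drug acting without hM4Di. Some clozapine-N-oxide converts to clozapine, which enters the brain and can sedate or alter serotonergic and muscarinic signalling, and all eight mice carry the receptor.

How big would that effect have to be? It would need to remove two thirds of the evoked swallows and weaken the rest. At 3 mg/kg, a common dose, only a small fraction becomes clozapine, and effects in receptor-free mice are usually slight or absent. Anaesthesia, if we use it, could magnify them, but they remain an unlikely explanation for so large a drop. Meanwhile, the nucleus houses a core part of the swallowing pattern generator, so inhibiting it should do just what we see.

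We could also have inhibited the neighbours. The hypoglossal and dorsal vagal motor nuclei lie just beneath, and weakened tongue movement could shrink pressure peaks until swallows escape counting. But substantial spread would show in our histology, and pharyngeal EMG reflects motor neurons in the more distant nucleus ambiguus. If expression is confined and whole EMG bursts disappear, that explanation has little left to stand on.

So we could reasonably conclude that activity in the nucleus tractus solitarius contributes substantially to cortically evoked swallowing, supporting both its frequency and its strength. Giving the same dose to mice with a reporter-only virus in the nucleus would close the remaining drug question, and I'd expect them to keep swallowing about normally. The surviving swallow could reflect incomplete inhibition, so we can't claim either an absolute requirement or a bypass. Nor have we shown a direct cortical projection, since inhibiting machinery shared by all swallows would give the same result.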